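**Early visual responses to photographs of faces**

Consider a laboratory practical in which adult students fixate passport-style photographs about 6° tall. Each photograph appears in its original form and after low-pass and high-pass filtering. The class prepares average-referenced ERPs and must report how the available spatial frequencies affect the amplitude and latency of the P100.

Measure all three conditions at PO7 and PO8, having first established that each peaks positively there. The traditional sites, O1, Oz and O2, can turn negative for small, central high-pass faces, making their maximum misleading. This may not occur in every laboratory, so plot all five sites condition by condition. A combined trace can obscure the reversal. There is also no agreed order: the high-pass P100 may precede or follow the others, and exceed or fall below them. Choose one interval that comfortably spans all the peaks, ending after 140 ms where required.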